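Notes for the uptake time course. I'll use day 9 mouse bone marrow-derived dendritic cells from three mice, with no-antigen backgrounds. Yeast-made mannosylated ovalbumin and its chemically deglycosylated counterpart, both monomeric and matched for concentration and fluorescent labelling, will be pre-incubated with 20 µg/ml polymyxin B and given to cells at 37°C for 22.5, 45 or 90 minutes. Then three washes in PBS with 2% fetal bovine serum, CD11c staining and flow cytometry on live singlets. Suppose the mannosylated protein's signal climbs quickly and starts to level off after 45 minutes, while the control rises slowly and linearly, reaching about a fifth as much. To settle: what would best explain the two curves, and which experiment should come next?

Fluorescent uptake assays assume a soluble ligand whose behaviour isn't changed by the additives, so the polymyxin B deserves a look. It is cationic and membrane-active, while ovalbumin is acidic and yeast glycans can carry phosphate, so some association is possible. However, 20 µg/ml is only about 15 µM, within the range routinely used on these cells, and physiological salt weakens such binding. Both proteins receive it, and you gate on live cells. To create your result, it would have to favour one form about fivefold and make its uptake level off, which is unlikely.

The comparison also assumes that the control differs only in its sugars. Chemical deglycosylation can damage protein, but yours is monomeric and matched for labelling. Aggregation or unfolding would also tend to increase sticking and scavenger uptake, narrowing the gap. A slow, linear rise is just what fluid-phase uptake should give.

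Finally, fluorescence tracks cumulative uptake only while the label stays bright and inside the cell. Mannose receptors recycle within minutes, so the bend after 45 minutes needn't mean that they have all filled up. It could reflect entry becoming balanced by degradation and dye loss, or by acid quenching if you use fluorescein. That limits what you can infer from the plateau, but doesn't explain away the faster initial rise.

The best explanation is that the mannosylated protein enters by mannose-dependent, receptor-mediated endocytosis and approaches a steady state, while the control enters mainly by macropinocytosis. Next, run a competition experiment with both proteins, adding roughly 1 mg/ml yeast mannan beforehand and throughout a 22.5-minute uptake in calcium-containing medium, with a 4°C binding control. Mannan should bring the mannosylated signal down towards the control while barely affecting the control itself. If it does, CD206-deficient cells or specific blockade can identify the lectin responsible.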